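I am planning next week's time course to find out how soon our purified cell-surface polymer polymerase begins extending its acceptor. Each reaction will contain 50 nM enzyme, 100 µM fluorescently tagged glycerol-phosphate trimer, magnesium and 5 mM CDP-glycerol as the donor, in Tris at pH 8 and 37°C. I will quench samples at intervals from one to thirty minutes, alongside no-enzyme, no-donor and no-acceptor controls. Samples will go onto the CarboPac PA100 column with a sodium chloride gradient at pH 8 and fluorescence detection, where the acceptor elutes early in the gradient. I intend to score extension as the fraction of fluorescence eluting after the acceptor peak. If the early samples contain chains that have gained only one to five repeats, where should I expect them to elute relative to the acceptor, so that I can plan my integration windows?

Each glycerol-phosphate repeat adds one phosphodiester, which carries one negative charge at pH 8. The glycerol hydroxyls remain uncharged, so the sugar ionisation exploited on this column in strong alkali plays no part. With a sodium chloride gradient you are running ordinary anion exchange, and a chain with more phosphates should need more salt to leave. Because CDP-glycerol is the only donor, there is no neutral sugar being added that might complicate the charge series.

Could the fluorescent tag upset that order? An aromatic tag can stick to the polymeric resin, and if that interaction dominated retention, adding hydrophilic repeats might weaken it enough to bring short products out earlier. Your acceptor elutes early in the gradient, however, which leaves little sign of strong binding by the tag. Every product carries the same tag, and adding even one charge to a trimer is a large proportional change. I would expect charge to win, with the best separation among the shortest products and progressively closer peaks as chains lengthen.

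Other reaction components are unlikely to confuse the pattern. The donor and released CMP may elute in the same region, but they should be essentially invisible at the tag's wavelengths. Fluorescent impurities will appear in the no-enzyme control, and enzyme-dependent breakdown of the acceptor should show up without donor. With 2,000 acceptors per enzyme, the first products may be small beside the starting peak, so its tail matters, but those same controls show you where it ends.

Expect chains with one to five added repeats to elute after the acceptor, in order of length, with the first close behind it. I am confident of that order, although the exact spacing depends on your gradient and cannot be calculated from these details. Go ahead with your planned score, starting the product window where the acceptor returns to baseline in the controls and continuing through the end of the gradient. You can divide it into individual peaks once you have the first traces.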